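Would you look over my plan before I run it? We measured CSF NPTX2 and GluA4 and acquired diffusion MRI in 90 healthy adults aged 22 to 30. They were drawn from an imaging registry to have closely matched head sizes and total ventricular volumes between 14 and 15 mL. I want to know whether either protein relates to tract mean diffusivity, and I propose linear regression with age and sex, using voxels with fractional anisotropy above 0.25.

These data come from measuring protein per volume of CSF and averaging water diffusion within voxels. When ventricles differ widely, larger ones may dilute proteins and inflate diffusivity together, which calls for refitting with head-size-adjusted ventricular volume. Your participants have practically identical ventricular and head sizes, so that variation isn't there to create an association.

Go ahead as proposed. Fit mean diffusivity ~ protein + age + sex for each protein and tract, correct for multiple comparisons, and report the slopes with confidence intervals as cross-sectional associations.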